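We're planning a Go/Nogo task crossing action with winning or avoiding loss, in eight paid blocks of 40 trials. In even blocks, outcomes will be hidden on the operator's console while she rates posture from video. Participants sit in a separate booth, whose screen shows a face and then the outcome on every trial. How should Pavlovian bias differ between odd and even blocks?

Outcomes that vanish in alternate blocks catch my attention, because people can act differently when they cannot see what their choices bring. They may feel less control or grow more careful. In this task, withholding feedback reduces pressing chiefly for loss cues, so measured bias rises even as overall accuracy improves.

Both explanations, however, require the person choosing to lose the information. In your design only the operator loses it. The participant sees each outcome all session, so from inside the booth all eight blocks are feedback blocks.

Expect no difference caused by the console setting. Compute the four accuracies and the bias score as usual, with the ordinary block-number term for change over time, and analyse the session as a standard feedback task.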